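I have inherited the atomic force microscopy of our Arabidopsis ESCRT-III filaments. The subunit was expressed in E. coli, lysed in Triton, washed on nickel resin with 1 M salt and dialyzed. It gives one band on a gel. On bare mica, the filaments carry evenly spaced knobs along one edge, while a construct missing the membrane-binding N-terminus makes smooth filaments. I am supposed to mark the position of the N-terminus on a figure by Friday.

Anything held at repeating sites takes on their spacing, so these knobs could be the N-terminus or bacterial lipid stuck to it. The deletion would remove either. Salt leaves hydrophobic contacts intact, detergent lysis need not strip them, and my gel reports only protein.

What I need most is chemistry on both constructs. I will extract each, plus a buffer blank, with chloroform and methanol, then look for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover Triton by mass spectrometry. A lipid spike will give me recovery, and standards will give me a detection limit.

Meanwhile, I can watch for knobs that fuse and compare their volume with the domain's, using 1.2 nm³ per kDa and allowing for tip broadening.

If lipid turns up, I will wash the immobilized protein with CHAPS, remove the detergent, and recheck lipid and assembly. Knobs that disappear from intact filaments and return with added lipid would strongly indicate cargo. Fixed, domain-sized knobs with sensitive negative assays would favor protein. Until then, the figure cannot call them the N-terminus.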